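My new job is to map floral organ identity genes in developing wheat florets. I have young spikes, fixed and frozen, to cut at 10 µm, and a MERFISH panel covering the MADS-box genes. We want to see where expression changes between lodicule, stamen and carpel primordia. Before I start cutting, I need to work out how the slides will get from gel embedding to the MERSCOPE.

I should expect to see these sections even after days of clearing, probably because their cell walls survive. They give good data regardless, so waiting for them to vanish would only hold up the map.

I'll go by the calendar, with a day of proteinase K digestion at 47 °C and then one to four days at 37 °C in clearing buffer alone. Afterwards I'll look at autofluorescence and make sure DAPI has stained the nuclei. Since replicate sections capture transcripts unevenly, I'll mount extras, image the lot, and pick my florets afterwards.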